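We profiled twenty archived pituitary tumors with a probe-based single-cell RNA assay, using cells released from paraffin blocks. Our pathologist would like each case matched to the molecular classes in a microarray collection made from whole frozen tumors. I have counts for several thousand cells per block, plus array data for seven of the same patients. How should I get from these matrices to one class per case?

The choice that matters most is which cells you add together. Using them all seems faithful to the arrays, but a block samples different tissue, and digestion recovers cell types unevenly. The resulting mixture can steer a case toward references that merely share its normal cells.

First, identify neoplastic cells using lineage markers and, where informative, inferred copy number. Exclude entrapped normal gland, supporting cells, vessels, fibroblasts and leukocytes. Total the raw neoplastic counts for each case as its primary profile, and prepare an all-cell total as a comparator.

Next, quantile-normalize both sets to the log-scale arrays and remove platform offsets without removing genotype effects. Use the class-defining genes, filling any your probes lack with the mean of about 15 nearest arrays by cosine distance. Center as the reference was centered, project onto its fixed map and assign the neighbors' class, favoring the primary profile.

Labs have not consistently found a benefit, and classes driven by stromal or immune expression may suffer. Test both constructions against your seven matched arrays before reporting.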